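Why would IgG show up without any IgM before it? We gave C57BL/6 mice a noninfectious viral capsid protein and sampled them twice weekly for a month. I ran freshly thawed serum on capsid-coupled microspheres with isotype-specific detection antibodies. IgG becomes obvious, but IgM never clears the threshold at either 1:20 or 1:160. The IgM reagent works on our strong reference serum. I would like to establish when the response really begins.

Best answer: Heat an aliquot of undiluted serum at 56°C for 30 minutes, once only, and retest it at 1:20 beside negatives treated the same way. This inactivates complement, which is thought to coat bound antibody and keep the detection reagent off it.

Suppression of about two- to tenfold can bury a modest IgM response without turning your reference serum negative. Going to 1:160 does not settle the matter, because you dilute the scarce IgM along with the complement. That approach mainly works for abundant IgG.

Build a fresh threshold for each isotype from roughly 25 heated negative sera, taking the mean plus three standard deviations. Your existing threshold could turn a heat-related rise in background into false positives.

Not every lab sees a benefit, so include unheated portions with their own thresholds and check that early bleeds really separate better after heating. Heated signals should also decline with dilution, and uncoupled beads should remain near background. If so, process the entire month identically. Call anything still below threshold not detected under these conditions.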